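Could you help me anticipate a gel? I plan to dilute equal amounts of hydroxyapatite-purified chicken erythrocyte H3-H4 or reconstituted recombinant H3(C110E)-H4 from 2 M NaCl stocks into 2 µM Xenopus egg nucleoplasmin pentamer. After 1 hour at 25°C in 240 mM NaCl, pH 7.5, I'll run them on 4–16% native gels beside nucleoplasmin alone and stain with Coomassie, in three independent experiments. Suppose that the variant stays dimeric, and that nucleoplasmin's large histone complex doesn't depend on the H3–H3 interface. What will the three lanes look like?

I'll follow the histones from their stocks. In 2 M NaCl, chicken H3-H4 is largely tetrameric, while the variant is dimeric, but equal masses supply equal numbers of H3-H4 dimers. On dilution they could bind nucleoplasmin, stick to the tube or aggregate. Since they enter a solution already containing an acidic chaperone at moderate salt, I expect most to be captured well within the hour. If the large complex doesn't need the H3–H3 interface, both preparations can build it.

I do wonder whether protein source could create a difference, because the chicken histones carry modifications that the recombinant ones lack. That would have to weaken binding enough to leave substantial material unbound at 2 µM pentamer, or change the stoichiometry. H3 and H4 are highly conserved, erythrocyte histones are only lightly acetylated, and methylation preserves charge, so the broad electrostatic binding surface should be much the same. A slight mobility difference is plausible, but loss of the complex is unlikely. Recombinant wild type would become useful if the lanes unexpectedly differed.

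Next I follow the mixture into the gel. Nucleoplasmin and its negatively charged complexes move towards the anode, whereas free basic histones won't enter an ordinary native gel. A large histone excess could leave aggregates in the wells, but that should affect both preparations and be visible. Coomassie then stains the chaperone and whatever histone has travelled with it, so I wouldn't expect a separate band of free variant dimers.

I expect nucleoplasmin alone to give one main, faster band, perhaps broadened by its variable phosphorylation. Both histone lanes should show a much slower complex at about the same position and with similar intensity, while the free pentamer band weakens or disappears according to the histone ratio. The variant lane should look essentially like the chicken lane.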